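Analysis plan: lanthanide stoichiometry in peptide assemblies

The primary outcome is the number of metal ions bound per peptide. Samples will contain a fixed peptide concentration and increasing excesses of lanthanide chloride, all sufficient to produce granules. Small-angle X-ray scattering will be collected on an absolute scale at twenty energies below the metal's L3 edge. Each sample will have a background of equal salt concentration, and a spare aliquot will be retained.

The conventional analysis would treat each granule as one uniform peptide–metal material. We will not use it, because salt that collects in granules remains after background correction and can raise the apparent stoichiometry around tenfold.

Our model will instead comprise lognormally distributed spheres holding a peptide·Lnₓ complex, a peptide-free LnCl₃ phase and water. Each solute's number density will be nᵢ = φᵢdᵢN_A/Mᵢ, from its volume fraction, mass density and formula mass. Both solutes will contribute to the electron contrast Δρ and to the metal density n_Ln = xn₁ + n₂.

The separated nonresonant, cross and resonant intensities will be fitted simultaneously to Δρ²P, Δρ·n_Ln·P and n_Ln²P, where P is the sphere population's scattering per unit squared contrast. The reported outcome will be x alone.

Because the salt is inferred and the partition is not unique, we will present chi-squared profiles of x under alternative physical bounds. Solutions requiring more metal than was added will be rejected. Spare aliquots will be pelleted, washed and assayed by ICP-OES and ultraviolet absorbance, and that result will take precedence wherever x is poorly constrained.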